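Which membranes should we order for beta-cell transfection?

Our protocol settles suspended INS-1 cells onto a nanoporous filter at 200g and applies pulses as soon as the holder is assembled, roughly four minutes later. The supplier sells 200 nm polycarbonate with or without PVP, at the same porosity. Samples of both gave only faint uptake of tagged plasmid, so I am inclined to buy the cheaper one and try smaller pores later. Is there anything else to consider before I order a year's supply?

Centrifuged cells still need to adhere, and with only four minutes available, the outermost material of the filter strongly affects delivery. Your two samples probably look alike because INS-1 cells seal poorly on both. Their similarity does not show that surface chemistry is unimportant.

Buy a small batch and send some for atomic layer deposition of alumina, about 12 nm thick, at 90 °C. This should raise uptake far above either stock filter. The coating reduces a 200 nm opening to about 176 nm, but narrowing does not account for the benefit, since alumina helps with wider pores too. Smaller uncoated pores are therefore unlikely to be the answer. I would not count on fibronectin at this timing either, though that has had little testing.

Before placing the big order, load coated and stock filters with about 2,700 cells/mm², use your normal assembly time and pulses, and measure the tag right away. Follow up with expression and total cell numbers two days later. The adhesion explanation comes from imaging over hours, so let your own uptake measurements decide the purchase.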